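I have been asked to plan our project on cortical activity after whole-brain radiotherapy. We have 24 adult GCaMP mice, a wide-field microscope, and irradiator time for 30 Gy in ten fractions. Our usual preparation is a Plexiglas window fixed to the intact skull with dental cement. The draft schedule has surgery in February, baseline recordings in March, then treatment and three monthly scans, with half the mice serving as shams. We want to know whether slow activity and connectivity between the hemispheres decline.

Thinking through what the beam passes through, I see that this schedule irradiates the window ten times. A course like ours can degrade the optics of the Plexiglas and cement assembly, however well plain acrylic tolerates radiation.

What would that look like? I measure aΔF/(aF₀ + B), where a is transmission and B is background. Dimming cancels if B is zero, but background and blur shrink the amplitude, and poorer signal-to-noise weakens correlations. That is exactly the injury we expect. The baseline cannot control for it, because the window was still undamaged then. Nor can the shams, whose windows receive no dose.

So surgery has to follow irradiation. I will give up each mouse's baseline and rely on a separate unirradiated cohort.

1. I will randomize age-matched mice to X-rays or sham anesthesia.
2. With no windows present, I will give 3 Gy on each of ten weekdays, calling the last day 0.
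3. I will implant both groups around days 7–14, as scalp condition and weight allow. That interval is practical but unvalidated.
4. After recovery, the mice will get a week of acclimation to head fixation.
5. I will image both groups near days 28, 56, and 84, so that neither animal age nor window age differs between them.
6. At each session, I will check raw fluorescence, reflectance, and vessel sharpness at fixed settings.
7. I will correct for hemoglobin absorption, then compare spectra and networks. A uniform drop would make me suspect optics, while a drop in particular bands, above the noise floor, would favor biology.

The evidence for window damage is thin, and its size, mechanism, and dose threshold are unknown. If the group insists on a baseline, we must first show in living mice that irradiated and sham windows stay optically equivalent for the whole follow-up.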